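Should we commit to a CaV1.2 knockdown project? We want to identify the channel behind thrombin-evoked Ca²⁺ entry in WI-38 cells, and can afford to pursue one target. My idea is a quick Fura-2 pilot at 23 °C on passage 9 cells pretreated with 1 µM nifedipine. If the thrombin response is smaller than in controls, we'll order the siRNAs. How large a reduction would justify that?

No threshold would make that pilot a safe basis for ordering. In WI-38 at those settings, nifedipine produces its own rise in the Fura-2 signal. Pretreating hides it, so you could fund the wrong target or discard the right one.

Instead, capture two minutes of baseline before adding fresh, light-shielded drug, and follow it through your whole exposure at normal illumination. Run vehicle in parallel, and finish both with thrombin to check responsiveness. Once vehicle is clean, a nifedipine rise disqualifies the drug.

Then ask whether the cells have voltage-operated entry at all. Try about 50 mM KCl in exchange for equimolar NaCl, and follow any entry with an unrelated L-type blocker, tested alone first. How well that pairing works in WI-38 is uncertain, but it's where I'd begin. Without entry, explore TRPV4 and store-operated routes by Ca²⁺ removal and add-back, using RN-1734 and BTP-2 respectively at 20 µM.

Order the CaV1.2 siRNAs only if a blocker with no signal of its own reduces both KCl-evoked entry and the thrombin response.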